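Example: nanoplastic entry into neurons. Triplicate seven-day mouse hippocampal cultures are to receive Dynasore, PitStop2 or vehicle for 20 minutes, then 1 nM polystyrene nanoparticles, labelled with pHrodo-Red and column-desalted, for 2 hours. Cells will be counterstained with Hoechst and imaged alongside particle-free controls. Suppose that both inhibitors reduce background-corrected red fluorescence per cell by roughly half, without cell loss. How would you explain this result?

Red fluorescence depends on both the number of particles internalised and the acidity around them. Supply should not be limiting, since 1 nM is about 6 × 10¹¹ particles per millilitre, roughly millions per cell. Endocytosis takes minutes and delivery to acidic compartments takes tens of minutes, so two hours allows ample signal to develop. Both inhibitors act within the 20-minute pretreatment, although they are reversible and need to remain present.

The main alternative is that the drugs dim the label by raising endosomal pH. Because pHrodo-Red responds gradually, halving its signal would require a rise of roughly one pH unit or more, about a tenfold fall in proton concentration, across most particle-containing compartments. Both compounds have off-target effects, and Dynasore can impair acidification, so some dimming is possible. However, two chemically different drugs producing that much neutralisation is less likely than both inhibiting their shared target pathway. Unchanged brightness of particles loaded before drug addition would confirm this.

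The likeliest explanation is that the particles enter substantially by dynamin-dependent, probably clathrin-mediated, endocytosis and reach acidic endosomes and lysosomes, with both inhibitors reducing that uptake. The remaining half could reflect incomplete inhibition or other entry routes, so it does not establish the exact share carried by clathrin.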